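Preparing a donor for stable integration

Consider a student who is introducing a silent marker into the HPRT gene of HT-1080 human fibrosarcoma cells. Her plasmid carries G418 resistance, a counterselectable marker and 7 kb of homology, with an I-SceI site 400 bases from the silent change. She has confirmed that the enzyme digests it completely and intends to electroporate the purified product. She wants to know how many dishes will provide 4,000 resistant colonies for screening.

The only break in this experiment is made before the DNA enters the cell. Although free ends encourage integration, a donor that arrives already linear can give only about a third as many colonies as a circle cleaved after entry, and it may give no targeted clones. Degradation in transit is a plausible but unconfirmed reason. The student should let the cell do the cutting.

First, she should reposition the site about 1 kb from the silent change, with homology on either side. At 400 bases, most targeted clones may lose the change. Support for the best distance is thin, so she should score retention in her own clones.

Second, she should electroporate 10 micrograms of circular donor and about 13 micrograms of nuclear-localized I-SceI expression plasmid in 0.8 mL. A few micrograms of I-SceI messenger RNA is an alternative that avoids integration of the expression plasmid.

Third, she should run a pilot at several densities, including pre-cut donor and uncut donor without nuclease. Empty vector should bring all samples to equal total DNA, because some of the apparent advantage may be a carrier effect. The pilot also matters because the advantage is not established across loci or protocols.

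Fourth, she should seed about 500 cells from each condition without drug. The fraction forming colonies is the plating efficiency, and integration frequency = resistant colonies/(cells plated × plating efficiency).

Fifth, she should use dishes = desired colonies/(integration frequency × viable cells per dish). Assuming 0.001 and 100,000 viable cells, she needs 40 dishes, against roughly 120 with pre-cut donor. Even with intracellular cleavage, expect only a handful of targeted clones. To plan for edited clones, she must also divide by the targeted and retention fractions.

Finally, she should amplify both junctions, confirm loss of the unmodified locus product and sequence the change. One junction alone does not exclude integration elsewhere. Targeting leaves a duplication, so she must counterselect for backbone loss and sequence again.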